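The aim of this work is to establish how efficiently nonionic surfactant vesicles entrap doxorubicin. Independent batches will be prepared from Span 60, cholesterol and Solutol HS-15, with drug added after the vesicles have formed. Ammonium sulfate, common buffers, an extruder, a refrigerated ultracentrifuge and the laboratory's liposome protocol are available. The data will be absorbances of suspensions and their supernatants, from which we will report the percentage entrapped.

Loading will take place at room temperature in pH 9 Tris. The usual liposome conditions of 60 °C and neutral buffer would reduce entrapment in two ways. Heat is unnecessary for drug entry into these vesicles and apparently runs down their gradient. PBS yields only about half the measured entrapment of alkaline Tris, probably because less drug is in its neutral, permeable form.

**Preparation.** Span 60, cholesterol and Solutol will be combined in a 55:35:10 molar ratio and hydrated with 120 mM ammonium sulfate. Sonication and extrusion will precede drug addition so that sizing cannot expel cargo. The external solution will be replaced with 0.1 M Tris, pH 9.0, shortly before loading.

**Loading.** Nine volumes of vesicles will receive one volume of doxorubicin at 1 mg/mL in saline, at a provisional drug to membrane mass ratio of 1:10. Mixtures will stand in darkness without heating or stirring. Sampling at 15, 30 and 60 minutes will locate the maximum, because drug can escape as the gradient weakens.

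**Measurement.** A portion of each sample will be set aside, and the rest will be pelleted promptly at 4 °C. The reserved portion and supernatant will receive equal dilutions in 1:1 isopropanol and Tris and be quantified at 482 nm with matched standards. Entrapment (%) will equal 100 × (1 − supernatant concentration/total concentration).

**Controls.** Vesicles containing Tris and suspended in Tris will be reported alongside the main result. They may take up around a third of the drug, so total uptake cannot all be credited to the gradient. A centrifuged solution without vesicles will test for alkaline precipitation, and initial and final drug totals will test for degradation.

**Interpretation.** We anticipate that half to two thirds of the drug will be entrapped, so free drug will be removed before further use. Because the underlying evidence is sparse, we will verify the temperature and buffer choices on split batches. We will not attribute the buffer effect to pH alone or extend the conclusions to other drugs or surfactants without retesting.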